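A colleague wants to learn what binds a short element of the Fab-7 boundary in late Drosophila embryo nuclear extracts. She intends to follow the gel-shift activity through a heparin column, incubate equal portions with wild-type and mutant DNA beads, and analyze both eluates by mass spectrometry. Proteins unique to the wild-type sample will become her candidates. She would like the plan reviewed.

Parallel pull-downs can bury a factor in background and leak some into the control, so her subtraction could delete it. Transferring each supernatant to fresh beads of the opposite type leaves the final mutant control little factor to catch. She can then subtract and rank by spectral count. Lists may also shorten, perhaps through removal of sticky proteins, but one pass might serve equally well. She should compare both at small scale with equal bead volumes, and adopt crossing if background or control activity falls while most wild-type activity survives.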